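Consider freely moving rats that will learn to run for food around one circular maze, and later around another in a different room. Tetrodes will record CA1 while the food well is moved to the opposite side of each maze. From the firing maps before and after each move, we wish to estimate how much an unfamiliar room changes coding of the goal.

The natural first estimate is the goal-following fraction in the new maze minus that in the old. To see what this contains, start with a single field.

While food stays in one place, a field tied to the room looks identical to one tied to food. Moving the well 180 degrees separates them: the former shifts by about zero and the latter by about 180. As starting boundaries, call 0–30 degrees stationary, 150–180 goal-following and the rest intermediate. Use equal recording blocks and report all three fractions per rat. A shift requires two fields, so also count cells missing one in either block.

Let A be the goal-following fraction in the trained first maze, and B that in the new second maze. B − A includes changes in cues, day, number of reward moves, familiarity and order. We cannot assume that only familiarity matters, because in one head-fixed mouse setup, second tactile belts produce a goal bias that training does not remove. That result is not uniform across labs and may not hold in rats. So measure A and B on consecutive days in a few animals. If they barely differ, proceed from that baseline.

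If B is clearly larger, address each contribution. Counterbalancing the starting maze balances the cues. Retesting controls in the first maze gives R, and R − A estimates the contribution of another day and another move.

Familiarity and order are still entangled, so the essential measurement is C, from another group tested in the second maze after matching its first-maze fixed-reward laps. If C returns to A, familiarisation makes the mazes comparable. If C stays near B, the increase outlasts novelty, although either order or greater total practice could sustain it.

For these rats, then, record maze order, budget for the trained group, and report A, B and C separately.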